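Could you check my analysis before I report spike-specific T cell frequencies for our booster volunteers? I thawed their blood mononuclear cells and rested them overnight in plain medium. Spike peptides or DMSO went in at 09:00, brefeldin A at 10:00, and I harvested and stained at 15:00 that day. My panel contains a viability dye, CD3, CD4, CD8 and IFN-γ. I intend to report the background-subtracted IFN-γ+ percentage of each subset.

An IFN-γ+ count reflects peptide recognition as long as the responding cells have not had time to activate their neighbours. In cultures lasting around 24 hours, secreted IFN-γ draws in mucosal-associated invariant T (MAIT), γδ and NK cells. That extra signal survives DMSO subtraction, so those lineages then have to be gated out.

Your cells saw peptide for only six hours, which is within the period when conventional T cells account for the response. The overnight rest contained no peptide and does not count towards that time. Your panel and planned analysis are appropriate.

Select live, single CD3+ lymphocytes and separate CD4+ from CD8+ cells. Use the same IFN-γ boundary for each volunteer's peptide and DMSO wells. For each subset, calculate 100 × IFN-γ+ events ÷ parent events, then subtract the DMSO percentage from the peptide percentage. Check as usual that small responses rest on enough events, and report the frequencies with the stimulation time. You do not need extra antibodies or a repeat experiment.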